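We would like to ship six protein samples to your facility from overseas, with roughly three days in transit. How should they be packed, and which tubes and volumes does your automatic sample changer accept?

I'd ship them chilled if they are stable for a week at 4 °C. Otherwise, use dry ice, after testing one freeze and thaw.

1. Use sealed screw-cap vials, bagged with absorbent, and send NMR tubes separately, empty.
2. Pack for five to six days in an insulated box, with cold packs or about 10 kg of dry ice (vented, labeled UN1845).
3. Include spare buffer, sample details and a customs description stating the proteins' origin and any hazards.
4. Check import permits, and dispatch on Monday with a courier that replenishes coolant.

Typical volumes are 550 μL for 5 mm tubes and 180 μL for 3 mm, including 5 to 10% D2O. Tube length, caps and Shigemi compatibility depend on the changer, so have these confirmed with your booking before buying tubes.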